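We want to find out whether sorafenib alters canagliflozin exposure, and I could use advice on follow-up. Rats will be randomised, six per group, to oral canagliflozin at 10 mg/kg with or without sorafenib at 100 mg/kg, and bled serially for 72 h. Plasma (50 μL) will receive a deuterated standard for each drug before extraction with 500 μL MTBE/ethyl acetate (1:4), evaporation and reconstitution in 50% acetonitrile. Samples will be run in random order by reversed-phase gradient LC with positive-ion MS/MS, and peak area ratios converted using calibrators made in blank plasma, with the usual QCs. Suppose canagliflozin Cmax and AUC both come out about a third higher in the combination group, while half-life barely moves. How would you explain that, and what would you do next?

An analytical explanation would require extracted plasma components, or sorafenib itself, to raise the canagliflozin response ratio by a third in only one group. Ion suppression or enhancement can occur, but deuterated canagliflozin is added before extraction and elutes essentially with the analyte, so changes in recovery and ionisation largely cancel. With plasma calibrators and passing QCs, a residual bias that large is unlikely.

The other risk is assuming slower elimination. Oral AUC depends on bioavailability divided by clearance, and half-life on distribution volume divided by clearance. A 25% fall in clearance alone would lengthen half-life by about a third. Matching rises in Cmax and AUC with an unchanged half-life better fit greater bioavailability, although parallel falls in clearance and volume could look similar.

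Provided the confidence intervals exclude no change, the result indicates a real increase in canagliflozin exposure in rats, most likely through greater absorption or reduced first-pass loss. Inhibition of glucuronidation or intestinal efflux by sorafenib is plausible. The next experiment is intravenous canagliflozin with and without oral sorafenib. Unchanged intravenous exposure would confirm a bioavailability effect, whereas a rise would implicate systemic clearance. Glucuronide-to-parent ratios, rat liver and intestinal microsomes, and a transport assay could then identify the mechanism.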